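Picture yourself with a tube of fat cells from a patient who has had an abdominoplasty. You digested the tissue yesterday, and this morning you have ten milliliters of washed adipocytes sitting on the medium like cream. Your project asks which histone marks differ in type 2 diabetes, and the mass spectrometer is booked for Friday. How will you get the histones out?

Your training says to isolate nuclei. With these cells, resist it, because you can expect two or three times as much protein by going directly to acid. Think about what you would be cleaning away. The cell is almost all fat, which floats, and most nonbasic proteins precipitate in acid. Your extract will still look about two thirds histone on a gel.

So drain the cells, add 0.33 molar sulfuric acid and give five Dounce strokes immediately. Try equal volumes of acid and cells. Spin ten minutes at 250 g, and now remove your oil. Keep both the pellet and the watery layer, because histones may be in either. Rotate them together for two hours at four degrees, spin cold for an hour at 100,000 g, and precipitate the supernatant with 25 percent trichloroacetic acid.

This has not been widely tested, and frozen tissue and brown fat remain unknowns. Check your own recovery by blotting for H3 and H2B before and after extraction, with the same number of cells represented in each lane.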